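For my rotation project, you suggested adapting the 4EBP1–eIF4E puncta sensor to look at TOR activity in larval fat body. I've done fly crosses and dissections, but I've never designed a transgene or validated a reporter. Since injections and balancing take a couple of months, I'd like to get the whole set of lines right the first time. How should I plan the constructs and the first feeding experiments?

I'd make three UAS lines: the sensor, a nonbinding control and a constitutively binding control. Test them in S2 cells with Actin-GAL4 and Torin1 before injecting, since the sensor may need tuning in flies.

1. Use fly 4E-BP (Thor) and eIF4E1, keeping the original multimerization tags and linkers. Join the halves with T2A, so one insertion supplies both.

2. Disrupt Thor's eIF4E-binding motif for the negative control. For the high reference, make one version with alanines at its conserved TOR sites, including T37 and T46, and another with alanines at every serine and threonine. With only the four major sites mutated, the mammalian sensor can still gain puncta on TOR inhibition. That varies between systems and may not apply to Thor, so compare both in S2 cells and inject one that scores equally high with and without Torin1.

3. Clone into pUAST-attB, sequence the plasmids and integrate all three at attP2. Inject a sensor with fewer UAS repeats too, because excess expression can cause constitutive puncta.

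4. Cross to r4-GAL4 or Cg-GAL4 at 25°C and check cell size and developmental timing. If either changes, restrict expression with GAL80ts.

5. Raise about 40 larvae per vial and use early third instars, around 72 to 80 hours after laying, well before wandering. Compare feeding, four hours on 20% sucrose in PBS, and one to two hours of yeast refeeding.

6. Fix immediately in 4% formaldehyde for 20 minutes, having checked once that fixation preserves puncta. Score the fraction of fluorescence in puncta in about ten larvae per condition from each of three crosses.

Confirm the response with phospho-4E-BP blots. Order UAS-Rheb and UAS-Tsc1/Tsc2 stocks now, as they should suppress and induce puncta, respectively.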